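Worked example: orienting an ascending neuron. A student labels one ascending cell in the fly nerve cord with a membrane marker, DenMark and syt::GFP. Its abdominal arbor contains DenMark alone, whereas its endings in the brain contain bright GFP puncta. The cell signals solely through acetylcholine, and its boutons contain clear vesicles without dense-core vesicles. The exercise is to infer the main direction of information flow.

Interpretation depends on which vesicles account for the bright signal. Where a neuron stores peptides, syt::GFP may mainly mark dense-core vesicles, allowing an unlabeled arbor to conceal clear-vesicle output. Here the labeled boutons contain only clear vesicles, so that ambiguity does not arise. The student should compare the two regions at matching settings and apply the conventional rule, assigning input to the DenMark-rich arbor and output to the punctate endings. Information is inferred to flow mainly from the abdominal cord to the brain, and no further labeling is required.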